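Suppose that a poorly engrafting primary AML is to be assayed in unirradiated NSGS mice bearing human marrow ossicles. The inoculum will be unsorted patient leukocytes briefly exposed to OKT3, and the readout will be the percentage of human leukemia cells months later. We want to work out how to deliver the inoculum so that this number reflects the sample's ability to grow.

Unsorted leukocytes contain two populations that can multiply: leukemia cells and T cells. A weak leukemia needs months, so a usable measurement requires that T cells stay suppressed throughout. Otherwise, graft-versus-host disease may end the observation first.

Suppression in these hosts depends on route. OKT3 pretreatment suffices intravenously, yet T cells grow out from roughly half of such samples deposited in an ossicle or bone, for reasons still unproven. Since circulating AML cells can colonize ossicles, local delivery is not required.

The procedure follows from this. Mature the ossicles for 6–8 weeks, expose cells to 1 µg OKT3 per million for 15–30 minutes, and inject 0.4–1.0 million intravenously without washing. Because both populations carry human CD45, score CD3+ cells apart from those bearing CD33, CD34 or CD14, with a 1% threshold for each. Read the ossicles at 24 weeks or an earlier humane endpoint.

Laboratories disagree about the routes, so split one T-cell-rich preparation between them, with 3–5 mice apiece, and check blood CD3 and ossicle engraftment. Adopt intravenous delivery as the standard whenever OKT3 acts alone.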